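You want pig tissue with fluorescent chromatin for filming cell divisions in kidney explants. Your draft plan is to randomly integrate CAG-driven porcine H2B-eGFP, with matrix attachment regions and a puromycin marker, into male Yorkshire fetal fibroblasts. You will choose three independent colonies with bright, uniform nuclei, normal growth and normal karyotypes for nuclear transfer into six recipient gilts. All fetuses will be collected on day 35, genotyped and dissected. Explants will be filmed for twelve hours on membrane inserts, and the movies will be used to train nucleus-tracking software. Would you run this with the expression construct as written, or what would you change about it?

The assumption carrying the most weight is that bright fibroblasts will yield bright fetal kidney. Nuclear transfer resets chromatin, and a random insertion active in culture could become silent or variegated during development. A cloned fetus could then genotype correctly yet contain unlabeled nuclei.

The design already answers that case reasonably well. CAG is broadly active in pig tissues, matrix attachment regions tend to reduce position effects, and three independent colonies provide different insertion sites. All three would have to perform poorly to leave no useful tissue, and fluorescence will be evident at dissection. Targeting a safe harbor would make expression more predictable, but adds engineering for a study that needs neither a breeding line nor identical expression between animals.

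Toxicity is the next possibility, since choosing bright colonies favors high levels of a tagged histone made throughout the cell cycle. A large excess could disturb chromosome segregation or development. However, H2B-eGFP is generally well tolerated, and selection for normal growth and karyotype removes the clearest offenders. Collection on day 35 makes postnatal health and fertility irrelevant. An inducible or kidney-specific promoter would therefore add ways to lose signal with little compensating benefit. The puromycin marker likewise has no evident consequence that would justify excising it and aging the donor cells further.

Finally, the label must suit the movies. H2B stays on chromosomes after nuclear envelope breakdown, allowing parents to be linked to daughters. The day-35 metanephros is actively proliferating, so twelve hours should capture many divisions. Scattering and bleaching limit imaging depth and frame rate, but eGFP is adequate for explants on membranes, and software training does not require perfectly native division rates.

Run the experiment with the construct as written. It is very likely to give kidney nuclei suitable for tracking in the fetuses recovered, with ordinary cloning efficiency the main uncertainty.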